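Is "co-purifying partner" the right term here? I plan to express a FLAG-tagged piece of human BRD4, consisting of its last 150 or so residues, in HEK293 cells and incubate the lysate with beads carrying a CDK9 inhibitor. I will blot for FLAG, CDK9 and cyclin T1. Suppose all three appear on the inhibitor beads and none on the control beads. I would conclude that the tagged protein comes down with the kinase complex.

Yes, that term fits. Caution is needed when full-length BRD4 is enriched, typically with BRD2 and BRD3, because a kinase ligand can bind a bromodomain directly, as LY294002 does.

Your construct contains neither bromodomain, since both lie in the N-terminal part of BRD4. It does contain the C-terminal motif that recruits CDK9-cyclin T, and the FLAG blot follows only that fragment. A BET inhibitor would have no pocket to compete for in it. Run the experiment as planned, and report the fragment as a partner co-purifying with CDK9-cyclin T1.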